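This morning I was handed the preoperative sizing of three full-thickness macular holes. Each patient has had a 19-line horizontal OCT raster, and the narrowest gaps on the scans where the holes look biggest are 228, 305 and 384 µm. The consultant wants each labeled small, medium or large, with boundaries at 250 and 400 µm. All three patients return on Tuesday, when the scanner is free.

I should rescan all three with a radial pattern and measure each hole in the direction where it is widest. The diameter I need is a minimum over depth but a maximum over direction. Holes are often oval, and only about a quarter have their long axis near horizontal, so my present numbers are approximate lower bounds. Tighter raster spacing would help find the center but would still cut in the same direction.

On Tuesday I will do the following.

1. I will center about 24 radial sections on the hole by hand, giving the other eye a fixation target. I will repeat any decentered acquisition, since it can exaggerate ovality.
2. With the display at 1:1 µm, I will step through the meridians and choose the one where the hole is widest.
3. In that section I will measure the narrowest gap, parallel to the pigment epithelium and clear of any operculum. This value sets the group without adjustment.
4. I will divide the gap in the perpendicular section by that value. A ratio near one means the hole is round and direction mattered little.

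If anyone cannot be rescanned, I will add 45 to 50 µm as a rough guide, giving about 275, 350 and 430 µm. The first hole is then probably medium, the second stays medium, and the third is probably large. Individual differences scatter by around 60 µm, so I will report the raw value, scan mode and probable group together. The offset has only single-center, single-device support, and I will start logging radial minus horizontal to learn our own average.

Weeks later I will reread the scans masked, plot differences against means, and take twice the standard deviation of the differences as repeatability, adding more eyes as they come. Experts manage about 25 µm, although consistency cannot rule out scan bias. I will also keep the horizontal values for comparison with guidelines built on them.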